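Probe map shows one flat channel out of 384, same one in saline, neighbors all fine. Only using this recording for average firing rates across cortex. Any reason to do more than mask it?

No, masking it is enough. A channel that is flat in both saline and brain, with healthy neighbors, is almost certainly a dead site or connection, and one in 384 is routine. On a dense probe most neurons appear on several sites, so you will lose very little.

Just make sure the mask is applied properly:

- Exclude the channel before common median referencing, whitening and spike detection. A channel with almost no variance can upset whitening or produce a meaninglessly low threshold.
- Keep the true coordinates of the remaining sites, so that depths don't shift. Check whether your software counts channels from zero or one, since it is easy to mask the healthy neighbor by mistake.
- If you remove it through the channel map, leave the total channel count matching the raw file, or the data will be read incorrectly.
- If you average multiunit rates across channels, treat it as missing rather than as zero spikes per second. Rates from sorted units need no correction.

Interpolation only becomes useful if you later want a CSD, or a processing step requires a complete grid. In that case, fill it in from the nearest sites, but don't count it as an independent measurement.

Note the channel number with the probe's serial number and in your methods, then carry on. I would only revisit the hardware if more channels start dropping out, beginning with cleaning and reseating the headstage connection.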